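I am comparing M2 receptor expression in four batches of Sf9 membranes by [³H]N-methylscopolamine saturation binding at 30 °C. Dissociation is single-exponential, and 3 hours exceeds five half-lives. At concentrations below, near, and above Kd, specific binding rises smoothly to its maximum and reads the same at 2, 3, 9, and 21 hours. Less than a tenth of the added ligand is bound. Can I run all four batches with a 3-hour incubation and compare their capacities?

Yes, 3 hours is fine. The five-half-life rule fails when binding peaks and then slowly settles lower, as it does with digitonin-solubilized M2 from Sf9 cells, which needs about 15 hours. Your membranes reach their maximum and stay there through 21 hours across the concentration range, so a longer incubation would gain you nothing.

Subtract nonspecific binding and fit B = Bmax·[L]/(Kd + [L]), where [L] is the free radioligand concentration. Divide each Bmax by the amount of membrane protein, and compare the batches as N-methylscopolamine sites per milligram.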